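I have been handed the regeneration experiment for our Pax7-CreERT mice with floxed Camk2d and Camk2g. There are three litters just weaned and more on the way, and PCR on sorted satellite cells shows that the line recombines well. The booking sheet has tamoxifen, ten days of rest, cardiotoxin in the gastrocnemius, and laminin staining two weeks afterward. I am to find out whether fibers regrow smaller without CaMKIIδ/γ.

Will these cells actually lack the kinase on the day I injure? The PCR only tells me about DNA. Quiescent satellite cells can hold CaMKII three months after tamoxifen, so the booked schedule leans toward a false negative, and extra rest is no dependable cure. I need one round of repair to dilute the protein through division, and a second to measure.

I will give every genotype six daily tamoxifen doses from four weeks of age, then weekly doses until week 8, when I inject cardiotoxin. At week 16, I will blot myoblasts from the injured muscles of a separate cohort against controls. A remaining band sends me looking for unrecombined cells or fibroblasts. Once it is gone, I reinjure the same muscle in the others and measure fiber area across whole sections 14 days later.

The deficit may be only 10 to 15 percent, so I want six to eight mice per group, including Cre-only controls, plus fiber sizes and Pax7 counts before reinjury. The persistence evidence is preliminary, so I will also blot freshly sorted cells before any injury. Rebuilt fibers will carry the deletion too, so I cannot blame stem cells alone.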